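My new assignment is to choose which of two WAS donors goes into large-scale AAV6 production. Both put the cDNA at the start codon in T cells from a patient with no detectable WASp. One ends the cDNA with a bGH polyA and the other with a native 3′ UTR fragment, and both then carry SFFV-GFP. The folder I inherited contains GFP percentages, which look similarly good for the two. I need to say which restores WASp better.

These files cannot rank the donors, because SFFV drives GFP independently of the cDNA. Both could yield essentially no WASp. A promoter just downstream may suppress the native one, and changing the cDNA's 3′ ending need not prevent that. This explanation is unproven, and two-cassette donors do work at some loci, so I need a pilot.

I will add a third candidate with no internal promoter: stop-free cDNA, P2A, GFP, WPRE and polyA. It will have arms of about 850 bp and stay below about 4.7 kb. Its GFP depends on translation through the cDNA.

I will test all three in the patient's cells, with healthy, unedited and donor-only controls, and stain for WASp. For each, I will divide the background-corrected WASp-positive fraction by the GFP-positive fraction. I want a ratio near one and healthy staining intensity.

A low ratio sends me to junction ddPCR with one primer outside the arm. If correct integration is frequent, that design goes, because sorting cannot rescue it. The winner must also restore function in bulk and green cells.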